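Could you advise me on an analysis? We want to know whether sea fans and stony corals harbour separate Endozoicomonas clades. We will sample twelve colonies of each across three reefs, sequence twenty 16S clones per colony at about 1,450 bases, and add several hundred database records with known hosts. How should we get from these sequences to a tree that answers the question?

Before choosing software, consider what a tip will represent. Each is one gene copy drawn from a genome that may hold several. Where such copies have diverged, a tree can record which copy was drawn more clearly than which organism supplied it.

Endozoicomonas has this kind of 16S variation. If your sea fan records happen to favour one copy type and your stony coral records another, a shared symbiont could look like two specialists. Other imbalances could obscure real specificity.

Define the types first, by aligning your data with separate copies from complete genomes and locating recurring blocks that differ within strains. Use those positions to classify both your clones and the database records. Put uncertain sequences aside and keep the type best represented among references. You may lose around a third, so tally losses by host and give any large remainder its own analysis.

Realign with Hahella and Zooshikella as outgroups, then infer likelihood, parsimony and Bayesian trees. About two-thirds of splits may still conflict between methods. Report host-specific clades only from the strict consensus, favouring those found in several colonies and reefs.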